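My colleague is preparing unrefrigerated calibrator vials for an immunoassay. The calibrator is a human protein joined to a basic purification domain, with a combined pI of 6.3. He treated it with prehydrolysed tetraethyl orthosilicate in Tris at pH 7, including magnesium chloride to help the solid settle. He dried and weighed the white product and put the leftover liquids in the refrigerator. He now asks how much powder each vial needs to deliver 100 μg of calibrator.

The fill weight cannot be set yet, because this powder may contain little calibrator. Near-neutral proteins can escape silica almost entirely in Tris, even with a basic domain attached, and magnesium can produce convincing precipitate while most protein stays behind.

He should first assay the saved liquids, including washes. Dividing their protein mass by the input and subtracting from one gives the captured fraction.

If that is low, he should remake the batch in 50 mM glycine at pH 7.4, omitting Tris and additives and monitoring the pH. Nearly complete capture is possible, but support is narrow, so he should first compare glycine, Tris and Tris with 20 mM calcium chloride. Each needs a protein-free blank and 1 mL of protein at 1 mg/mL, with precursor added at 1:50. After an hour, he should spin at 14,500 × g, wash with water and repeat the calculation.

Well-loaded powder holds roughly 0.27 mg of protein per milligram, suggesting about 0.37 mg per vial. Measured recovery and immunoassay response should set the final weight.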